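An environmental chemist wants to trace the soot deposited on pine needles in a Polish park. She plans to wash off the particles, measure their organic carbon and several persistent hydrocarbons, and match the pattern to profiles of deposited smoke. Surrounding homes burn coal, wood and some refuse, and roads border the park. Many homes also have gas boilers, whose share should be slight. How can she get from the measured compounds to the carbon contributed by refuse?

Assuming the markers survive deposition and washing, their amounts add across sources:

c(i) = sum over j of a(i,j) × s(j) + error.

Here c(i) is measured marker i, a(i,j) is that marker per unit carbon from source j, and s(j) is that source's carbon. The fit chooses the contributions that minimize the sum of squared mismatches, each divided by its variance.

Omitting gas forces s(gas) to zero while every c(i) stays the same. All remaining contributions are then solved afresh. Nothing in the equation limits their changes to the carbon removed, because the fit matches markers, whose amounts per unit carbon differ among sources.

In models of Kathmandu Valley winter air, omitting a gas share of a percent or two raises garbage carbon by roughly half and barely affects fit statistics. Whether needle deposits respond likewise is unsettled. If they do, a good fit would conceal a fragile refuse estimate.

She should therefore include gas, solve again with only gas removed, and calculate D(j) = s(j, without) − s(j, with) for every source. Wherever the size of D(j) exceeds model uncertainty, she should report both solutions.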